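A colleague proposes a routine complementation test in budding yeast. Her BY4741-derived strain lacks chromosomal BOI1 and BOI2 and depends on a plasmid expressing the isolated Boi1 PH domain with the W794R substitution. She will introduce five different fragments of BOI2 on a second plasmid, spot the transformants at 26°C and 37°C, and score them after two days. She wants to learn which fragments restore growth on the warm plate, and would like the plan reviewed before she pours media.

The plan is sound, and 37°C is a suitable restrictive temperature.

The choice deserves a moment's thought because some Boi1 mutants grow at 37°C despite being temperature sensitive. Cells that depend on full-length boi1-1, boi1-2 or boi1-3 on a centromeric plasmid fail at 35°C and recover two degrees higher. Full-length Boi1 carrying W794R also supports growth at 37°C. With one of those constructs, even her empty-vector control would grow on the warm plate, and she would need to work at 35°C.

Her strain, however, expresses the isolated PH domain. With W794R, that construct fails at both 35°C and 37°C. Its profile is already known, so one restrictive temperature is enough, whatever the reason for its difference from the whole protein.

She can follow the ordinary procedure.

1. Transform the strain separately with each fragment plasmid, with empty vector, and with wild-type BOI2. Recover colonies at 26°C under selection for both plasmids, so that the cells need no rescue to survive this stage.
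2. Grow a few independent transformants of each at 26°C and bring them to the same density, so that differences between spots reflect growth.
3. Spot tenfold serial dilutions onto two selective plates, with both controls on each.
4. Incubate one plate at 26°C and the other at 37°C for two days.
5. Confirm that all strains grow at 26°C, and that at 37°C the BOI2 control grows while the empty-vector control fails.
6. Score a fragment as complementing if its transformants consistently outgrow the empty-vector control at 37°C.

A later move to a different Boi1 construct would call for a fresh profile at 26, 30, 35 and 37°C. This experiment keeps the characterized construct throughout, so she should pour the plates and run it at 26°C and 37°C as proposed.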